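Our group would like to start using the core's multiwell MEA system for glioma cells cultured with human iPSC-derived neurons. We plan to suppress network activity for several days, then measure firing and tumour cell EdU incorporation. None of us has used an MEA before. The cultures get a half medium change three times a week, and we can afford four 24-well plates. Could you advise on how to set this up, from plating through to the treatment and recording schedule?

I'd use one plate as a pilot and three for independent replicates, and measure firing and EdU while suppression is still in place. Networks silenced for days often rebound after washout, so labelling then could measure the effect of extra activity.

1. Book core training, then coat with 0.1% PEI, rinse four times and dry. Spot roughly 80,000 neurons and 15,000 astrocytes in 10 µl with laminin over the electrodes, without touching them. Allow an hour in a humid incubator before gently adding medium.

2. Keep your feeding schedule, ideally using BrainPhys. Record for ten minutes twice weekly at 37°C and 5% CO2, after ten minutes of settling. Always record the day after feeding, since fresh medium alters firing.

3. Once bursting is stable, usually at three to five weeks for NGN2 neurons, add fluorescently labelled glioma cells. Pilot 2,000 to 10,000 per well and allow a week for integration.

4. Record a baseline, exclude inactive wells and balance groups by firing rate. Per plate, use six co-culture wells each for vehicle, continuous 1 µM TTX and TTX with washout, plus six without glioma, split between vehicle and TTX. Test glioma alone with and without TTX in ordinary plates to catch direct effects.

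5. Treat for five days, recording daily and comparing with same-day controls. Include 1 µM TTX in all replacement medium, or each feed will halve the dose.

6. On day four, rinse the washout group three times into saved conditioned medium, rinsing the others identically with their treatments maintained. Record at 1, 6 and 24 hours.

7. After the day-five recording, add 10 µM EdU for two hours without changing treatments, then fix. Report the EdU-positive fraction of tumour cells alongside firing and network burst rates, treating each plating as a replicate.

Check that you can image through the plates before ordering, and use sister cultures on glass if not. Click chemistry can quench fluorescent proteins, so antibody-stain your tumour label afterwards.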